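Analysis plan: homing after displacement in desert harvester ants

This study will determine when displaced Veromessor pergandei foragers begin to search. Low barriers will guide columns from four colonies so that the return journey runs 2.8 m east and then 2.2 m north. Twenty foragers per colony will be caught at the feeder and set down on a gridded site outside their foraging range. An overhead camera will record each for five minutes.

Search onset will be assigned from segment headings. The first turn alone is insufficient, because ants may take up the northward leg despite the absence of trail and landmarks.

Relative to release, the fictive bend will lie at (2.8, 0) and the nest at (2.8, 2.2). Leg bearings will carry tolerances of ±arctan(half-width/length). Turns exceeding 60° and held for at least 20 cm will delimit segments, each measured from its starting point.

The primary analysis will be a Rayleigh test of second-segment headings within each colony (Z = nr², where n is ant count and r is mean resultant length). For directed segments, 95% confidence intervals will be compared with both legs and the bend, nest and release bearings. A paired circular test will compare individual headings with nest bearings, atan2(2.8 − x, 2.2 − y), from each turn at (x, y).

Northward orientation will count as support for retracing regardless of run length, since turns may come about halfway to the bend. The earliest uniformly oriented segment will provisionally mark search. Unmatched directions will be reported as unexplained.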